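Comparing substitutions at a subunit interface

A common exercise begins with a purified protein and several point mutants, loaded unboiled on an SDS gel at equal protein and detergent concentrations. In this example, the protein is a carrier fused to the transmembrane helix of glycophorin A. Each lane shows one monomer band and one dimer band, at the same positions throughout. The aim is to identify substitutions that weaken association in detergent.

Subtract background, calculate dimer / (dimer + monomer), and compare replicates with wild type. Less dimer indicates weaker association.

Surviving dimer can mislead when used to judge human G6PD, whose functional form mostly dissociates while variants with impaired structural NADP+ binding persist as slow, defective dimers. Evidence for that varies among laboratories, so check it against activity when studying that enzyme. The glycophorin helix has no such cofactor site, and association in detergent is itself the property sought. The usual ranking therefore applies.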